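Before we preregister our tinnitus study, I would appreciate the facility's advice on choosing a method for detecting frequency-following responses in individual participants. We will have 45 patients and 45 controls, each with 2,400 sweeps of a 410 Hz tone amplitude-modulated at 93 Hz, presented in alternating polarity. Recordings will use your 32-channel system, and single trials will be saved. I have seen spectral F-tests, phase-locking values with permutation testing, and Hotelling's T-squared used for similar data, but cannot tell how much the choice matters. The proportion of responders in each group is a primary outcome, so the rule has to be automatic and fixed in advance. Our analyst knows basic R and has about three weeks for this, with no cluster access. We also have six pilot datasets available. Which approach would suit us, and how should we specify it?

I would use the spectral F-test. The three methods usually have similar sensitivity with this many sweeps, and it takes only a few lines of R and runs in seconds. Hotelling's T-squared is preferable if neighboring frequencies contain interference, and phase locking if large artifacts survive rejection.

Make the 93 Hz envelope response, from added polarities, primary. Treat the response to the 410 Hz carrier and its 317 and 503 Hz sidebands, from subtracted polarities, as secondary. Specify one derivation, such as Cz against averaged mastoids, to avoid 32 separate tests. Filter at 70 to 1,500 Hz, reject sweeps exceeding ±35 µV, and average a fixed number, such as the first 1,000 clean sweeps per polarity. Classify anyone with fewer as unevaluable.

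Skip the first 20 ms or so and analyze a whole number of cycles of the target frequency. Divide power at the target by mean power in five bins on each side, without zero padding, skipping mains harmonics and other response components. Declare an envelope response when the ratio exceeds qf(0.95, 2, 20), about 3.49. This needs a window of roughly 300 ms or more to keep those bins near 93 Hz and inside the passband. If your tone is shorter, preregister Hotelling's T-squared on the single-trial real and imaginary Fourier coefficients instead, which is nearly as easy.

For the secondary outcome, count a response at the carrier or either sideband and report which passed, since a few healthy listeners may respond detectably only at a sideband. Correct for three tests with qf(1 - 0.05/3, 2, 20), about 5.06. With 50 Hz mains, drop 503 Hz in advance as too close to the 500 Hz harmonic, and use 4.46 for two tests.

Spend one week coding, one on the pilots and one freezing the script. In each pilot, randomly invert half the sweeps within each polarity 1,000 times and confirm about 5% detections for each complete rule. Add a clamped-tube recording to check for stimulus artifact.

Compare groups with Fisher's exact test and report the difference with its confidence interval. With 45 per group, you have 80% power only for differences of roughly 30 percentage points, and nearly everyone may respond, so preregister amplitude as a secondary outcome. Report residual noise by group and plan an analysis adjusted for age and hearing thresholds, since any of these could mimic a tinnitus effect.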